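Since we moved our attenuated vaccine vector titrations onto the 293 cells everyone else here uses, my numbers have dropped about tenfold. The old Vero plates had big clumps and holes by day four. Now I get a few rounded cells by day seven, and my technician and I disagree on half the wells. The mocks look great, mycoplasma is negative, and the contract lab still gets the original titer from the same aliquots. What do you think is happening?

I think the 293 cells are underreporting your titer, and the virus is fine, since the contract lab still gets the original number. I'd go back to Vero, because an infectious titer only holds for the cells and method used to measure it.

There are three likely contributors.

- Most likely, the infection is harder to see. Newcastle disease vectors such as LaSota can produce clumps and holes on Vero but only isolated rounding on 293, so positive wells get missed. I can't be sure yours behaves alike, but it fits. The 293 cells also round up and lift on their own by day seven. That would explain your disagreements, and staining for viral antigen should help.
- The vector may also enter or spread less well in 293 cells. Vero cells cannot make type I interferon, which suits many attenuated viruses, and receptor levels may differ. Staining will not recover infections that never took hold, so the fix here is Vero.
- Culture conditions may have changed with the cells, and medium can affect visibility. Overgrown 293 monolayers hide small foci, so aim for 60 to 70% confluence at infection and maintain them in 2% serum, unless the virus needs trypsin, which serum inhibits. Check that any supplement in the old protocol was carried over. For LaSota, start with adherent Vero in serum-free VP-SFM with glutamine and 1 µg/mL TPCK-trypsin.

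To separate these, put one dilution series on both lines, with eight wells per dilution and duplicate plates for days four and seven. Use the actual vaccine construct, since a GFP version can make unsuitable cells look adequate. Score them independently and blind, then fix and stain with an antibody against the vector. Coat the 293 plates with poly-D-lysine so the cells survive washing.

If staining brings the 293 titer up to the Vero value, it was the readout. If the gap persists, the 293 cells are less sensitive under those conditions. If Vero is low too, look at your thawing, diluent and storage, and compare protocols with the contract lab.

If you must stay on 293, use the stained endpoint and include a reference aliquot in every run. Don't simply multiply the recent results by ten, as the scoring is too uncertain. Retitrate anything used to set a dose, since you may have given more than intended.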